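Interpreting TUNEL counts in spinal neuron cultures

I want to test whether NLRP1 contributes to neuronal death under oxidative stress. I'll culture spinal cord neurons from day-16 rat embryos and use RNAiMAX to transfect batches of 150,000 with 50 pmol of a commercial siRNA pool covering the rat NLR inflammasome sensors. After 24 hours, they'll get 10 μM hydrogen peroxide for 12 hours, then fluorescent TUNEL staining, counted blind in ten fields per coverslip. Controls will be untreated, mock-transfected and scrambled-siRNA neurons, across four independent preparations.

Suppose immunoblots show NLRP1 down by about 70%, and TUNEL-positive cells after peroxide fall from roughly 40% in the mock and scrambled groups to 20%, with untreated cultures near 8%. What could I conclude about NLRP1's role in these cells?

I need to ask what separates my knockdown cultures from the scrambled controls besides NLRP1. Lipid exposure and peroxide are shared, and mock and scrambled groups agree, so transfection stress should largely cancel and is unlikely to explain a 20-point fall.

Silencing of other sensors won't cancel. My pool covers the rat NLR inflammasome sensors, so it targets NLRP3 and NLRC4 by design, and they could be reduced as much as NLRP1. NLRP3 responds to oxidative stress and, in neurons or accompanying glia, could account for some or all of the protection. The 70% drop on the blot confirms NLRP1 knockdown but doesn't identify which target mattered.

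I could conclude that the pool reduces peroxide-associated TUNEL labelling, removing roughly 60% of the excess over untreated cultures. That suggests one or more targeted sensors contribute, but I couldn't assign a role to NLRP1 specifically. For that, I'd repeat with at least two separate NLRP1-specific siRNAs, confirm that NLRP3 and NLRC4 are spared, and ideally restore sensitivity with siRNA-resistant NLRP1 expressed near its normal level.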